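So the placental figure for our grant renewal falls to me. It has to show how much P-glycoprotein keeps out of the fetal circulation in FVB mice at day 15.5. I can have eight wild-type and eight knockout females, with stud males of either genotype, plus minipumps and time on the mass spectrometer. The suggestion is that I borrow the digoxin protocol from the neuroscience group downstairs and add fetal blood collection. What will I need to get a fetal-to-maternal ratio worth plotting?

A steady fetal concentration comes from the balance of everything carrying drug into and out of the fetus. Removing one pump shifts that balance only if the pump matters for that drug at that barrier. For digoxin in late-pregnant FVB mice, the fetal ratio hardly budges, even though the mother's brain-to-plasma ratio goes up around fortyfold. The borrowed protocol would have me plotting two nearly equal bars for a functioning pump.

I need paclitaxel, then. In this strain, complete pump loss raises its fetal ratio about threefold on my chosen day.

Breeding comes first. My knockout females must go to knockout studs, because the barrier belongs to the fetus and a wild-type father would supply a working gene. I also need reliable plug dates. By day 17.5 the effect is seven- to eightfold, and protein binding changes with age too, so mixed ages would distort my comparison.

On day 13.5, I'll implant subcutaneous pumps delivering 1.0 µL/h of Taxol brought to 3.51 mM paclitaxel with water. Forty-eight hours gives me a steady level on collection day.

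I'll take plasma from each mother and her fetuses. Wild-type fetal levels run at only a few percent of maternal levels, so I must ask the facility for quantification down to 0.2 ng/mL.

I want unbound values as well. Maternal and fetal plasma will go into separate dialysis cells, each holding 100 µL with 26 nM paclitaxel opposite 350 µL of phosphate-buffered saline, for 12 hours at 37°C. Buffer concentration over plasma concentration gives each free fraction. I'll multiply my total ratio by the fetal fraction and divide by the maternal fraction.

Could an unbound ratio under one spare me the knockouts? No, because their estimates sit under one as well. The evidence is the difference between genotypes, so that is what I'll plot. I'll order paclitaxel today and schedule both sets of matings.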